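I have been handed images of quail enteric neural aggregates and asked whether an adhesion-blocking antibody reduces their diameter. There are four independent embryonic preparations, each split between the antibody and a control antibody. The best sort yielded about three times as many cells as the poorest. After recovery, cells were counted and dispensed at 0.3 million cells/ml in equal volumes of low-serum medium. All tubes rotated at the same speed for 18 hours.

Could those uneven yields matter? They would if richer sorts had become denser suspensions, because above roughly 0.5 million cells/ml these cells tend to make smaller and disproportionately more numerous aggregates. But every tube started at 0.3 million, counted after recovery, so crowding cannot explain a difference here. I can do the ordinary analysis. I will measure at least 50 aggregates per condition under fixed inclusion rules, tally loose clusters separately and calculate antibody minus control mean diameter within each preparation. Then I will report the average of the four differences with its confidence interval.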